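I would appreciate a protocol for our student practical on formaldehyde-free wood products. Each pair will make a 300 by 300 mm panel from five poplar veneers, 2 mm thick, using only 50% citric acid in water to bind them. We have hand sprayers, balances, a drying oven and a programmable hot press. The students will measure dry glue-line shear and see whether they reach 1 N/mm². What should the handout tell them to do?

Above all, have them spray only one face of each joint. Students may want to coat both, but two equally treated faces delaminate severely, while treated poplar bonds well to untreated poplar.

Each pair should put about 12 g of solution (134 g/m²) on one side of four sheets and label that side. After drying for 6 hours at 60 °C, they stack these labels up, grain parallel, with the unsprayed sheet uppermost. Program 180 °C with 1.5 MPa for 5 minutes, 3.0 MPa for 10, 1.5 MPa for 2.5 and 0.5 MPa for 2.5.

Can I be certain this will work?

The single coat works on poplar like yours, and you can expect nearly three times your target, though no recipe guarantees every panel. What is thinly documented is the two-face failure, and whether placement or total acid causes it is unknown. This dose on one face works either way. Make a practice panel, check it for delamination and dry shear, and print the handout with one sprayed face per joint.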